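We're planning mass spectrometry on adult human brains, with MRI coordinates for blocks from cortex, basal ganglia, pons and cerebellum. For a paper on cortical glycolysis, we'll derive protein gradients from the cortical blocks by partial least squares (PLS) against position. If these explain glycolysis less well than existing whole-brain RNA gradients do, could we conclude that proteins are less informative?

Your two sets of predictors would be trained over different extents. A fit confined to similar neighbours probably has more trouble finding a long-range axis than one that sees its contrasting ends.

Your RNA gradients have those ends, while your protein gradients would have only cortex. You could therefore blame the molecule for a handicap caused by sample selection. For RNA, fitting beyond cortex can improve the explanation of cortical glycolysis, although evidence is limited. For proteins, it is a possibility to test.

Fit the protein PLS on blocks from every structure, with donor effects corrected across them together, and keep only cortex when projecting scores. Bootstrap its R² against your cortex-only version, which it should exceed if the restriction hurts. Then compare protein and RNA using whole-brain fits for both, with matched sampling and identical cortical parcels.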